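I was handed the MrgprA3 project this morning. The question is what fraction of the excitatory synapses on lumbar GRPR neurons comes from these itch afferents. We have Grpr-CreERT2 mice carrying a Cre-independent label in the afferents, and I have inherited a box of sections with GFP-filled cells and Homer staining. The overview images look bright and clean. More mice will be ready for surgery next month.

Everything depends on my denominator, and those sections cannot supply it. GRPR cells have many synapses where Homer is faint or undetectable. The brightness around them tells me nothing about that, and normal Homer1 mRNA would not help either. If the missed synapses favour particular inputs, my fraction could be wrong in either direction.

So next month's mice get Cre-dependent PSD95-tagRFP virus mixed with the Cre-dependent GFP virus. I will schedule tamoxifen for day four and perfusion for about day 18, then stain for GFP and the afferent label, keeping red free.

With the afferent channel hidden, I will pick tagRFP puncta in doubly labelled dendrites, one per 3 µm grid square by a fixed rule. I need at least 100 per region, from several regions and sections per mouse. Then I can reveal the afferents and divide apposed puncta by sampled puncta. If I stay within their termination band, I must call the answer band-specific.

Because overexpression might alter synapses, I also want GFP-only animals for comparing spine density.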